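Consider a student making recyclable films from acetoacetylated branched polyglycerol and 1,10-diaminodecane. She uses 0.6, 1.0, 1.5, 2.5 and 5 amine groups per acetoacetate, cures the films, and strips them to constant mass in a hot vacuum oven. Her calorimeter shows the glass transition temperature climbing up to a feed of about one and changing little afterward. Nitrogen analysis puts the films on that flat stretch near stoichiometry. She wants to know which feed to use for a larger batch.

Most of you would choose a feed just past the start of the plateau, and you would be right. Below stoichiometry, added diamine makes more bridges. Above it, some diamines attach by only one end, but during stripping their free amines undergo transamination, releasing surplus diamine and forming bridges. The films finish with much the same network.

When would this reasoning fail? It fails when the dangling amine can easily reach its own enamine. With 1,3-diaminopropane, that probably produces a six-membered aminal that survives stripping and links nothing. Tg then drops at high feed, however reassuring the nitrogen content looks.

So count the atoms. The ring contains the spacer atoms plus three. Her diamine has ten carbons between its nitrogens, which would require a thirteen-membered ring, and that closure is unfavorable. Her flat curve is just what we should expect.

She can read the plateau in the ordinary way and scale up at about 1.1 amines per acetoacetate. Adding more would only waste reagent and oven time.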